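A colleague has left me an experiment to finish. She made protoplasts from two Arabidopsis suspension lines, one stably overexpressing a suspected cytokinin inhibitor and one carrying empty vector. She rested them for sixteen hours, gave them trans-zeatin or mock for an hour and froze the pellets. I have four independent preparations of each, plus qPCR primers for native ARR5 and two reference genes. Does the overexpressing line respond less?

Does that long rest matter? It would with a transfected ARR5 luciferase reporter, where overnight build-up raises basal light and masks induction. There I would start at six hours and add ARR2 to strengthen the weak response. But I am measuring endogenous transcripts, which respond similarly after six or sixteen hours, and luciferase plays no part in my readout. The pellets are fine to use. I will run the qPCR as usual, normalise to the reference genes, confirm induction in the control and compare zeatin-over-mock induction between the lines.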